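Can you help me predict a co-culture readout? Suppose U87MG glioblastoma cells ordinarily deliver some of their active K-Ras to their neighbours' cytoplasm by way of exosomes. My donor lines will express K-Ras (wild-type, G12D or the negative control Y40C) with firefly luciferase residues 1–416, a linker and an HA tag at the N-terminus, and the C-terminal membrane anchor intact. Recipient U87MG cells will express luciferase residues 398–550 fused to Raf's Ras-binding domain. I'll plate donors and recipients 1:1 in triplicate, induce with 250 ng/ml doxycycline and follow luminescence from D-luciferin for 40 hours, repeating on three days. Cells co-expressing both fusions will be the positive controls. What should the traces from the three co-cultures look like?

If active K-Ras reaches the recipients' cytoplasm, it should bind the Raf domain and bring the luciferase halves together. G12D, which is largely GTP-bound, should give the most light, wild-type should give less, and Y40C, which binds Raf poorly, should stay near background.

The tag could undo this if it kept K-Ras out of exosomes, since it adds roughly 46 kDa to a 21 kDa protein. However, it is only a few nanometres across, while exosomes are roughly 30–150 nm and routinely carry larger proteins. K-Ras also reaches membranes through its farnesylated, polybasic C-terminus, which you have preserved, and it generally tolerates N-terminal fusions. Cleavage would have to remove nearly all the intact fusion to abolish transfer, and nothing about this construct suggests that. Bright co-expression controls would show that functional fusion is being made.

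I would therefore expect all three traces to start at baseline, with a lag of several hours or more while the fusions are expressed, exported and taken up. G12D should then climb gradually over the remaining time, with wild-type rising less and perhaps staying close to Y40C. Even G12D should be orders of magnitude dimmer than its co-expression control, because only a small share of donor protein is transferred, so judge it against Y40C on its own scale.

Given the transfer you suppose, the straightforward prediction holds: G12D highest, wild-type lower and Y40C essentially flat.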